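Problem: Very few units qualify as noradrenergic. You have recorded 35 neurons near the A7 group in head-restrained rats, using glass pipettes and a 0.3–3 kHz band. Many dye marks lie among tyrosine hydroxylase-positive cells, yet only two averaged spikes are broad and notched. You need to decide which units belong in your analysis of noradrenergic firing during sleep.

Solution: Reclassify by relative trough timing. Noradrenergic-type spikes can lack notches and overlap ordinary spikes in width, but their troughs come disproportionately late. With the main peak upward, measure from onset to the baseline crossing after the peak (D2), and from onset to the following trough (D3). Calculate D3/D2, which cancels overall stretching. Ordinary spikes give about 1.5. Treat cells above about 1.7 as candidates, keeping those marked among the stained neurons. This cutoff is provisional, so move it to the gap in your ratio histogram, and do not split without one.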